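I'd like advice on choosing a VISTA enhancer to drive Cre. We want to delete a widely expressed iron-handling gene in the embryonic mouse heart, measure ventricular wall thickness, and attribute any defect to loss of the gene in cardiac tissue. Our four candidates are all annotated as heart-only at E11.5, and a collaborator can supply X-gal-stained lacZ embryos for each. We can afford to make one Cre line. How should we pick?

Most people would take the strongest heart stain with no other tissue listed. However, some enhancers annotated that way also act in embryonic liver. The basis is modest, namely expert inspection and unquantified images of lone embryos, but the consequence for you would be serious. The stain can sit in sinusoidal cells that resemble erythroblasts, and deleting an iron-handling gene in blood precursors could affect the heart indirectly.

1. Before cloning, have someone experienced rescore the embryos specifically for liver, blind to annotation. Give this step the most care.
2. Check human fetal liver accessibility to decide where to begin. The recognized cases are accessible there, but nobody knows how dependable that clue is, so examine all four candidates.
3. Select a few embryos that remain negative, including your preferred candidate. Add a known liver-positive embryo and a stained nontransgenic one.
4. Avoid xylene, as it may leach the stain. Run everything through 80%, 95% and three changes of 100% ethanol, then through 50:50, 80:20, 90:10 and 100:0 paraffin:alcohol. Each bath takes 20 minutes.
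5. Cut 5 µm paraffin sections and examine them by bright field and with H&E. Trust them only when the positive control liver keeps its blue and the nontransgenic liver lacks it.
6. If reporter stain appears only after sectioning, section every remaining contender before accepting it. If sections agree with rescoring, deliberate whole-mount scoring will do, except for doubtful patterns.

Is this sure to give you a driver that spares the liver? No. Rescoring can catch missed activity and sections can confirm it, but any extra sensitivity from sections has yet to be demonstrated. You are also checking just one stage, whereas Cre leaves a permanent deletion whenever it acts.

Drop candidates with reporter-specific liver stain, build the line from the most reproducible cardiac enhancer remaining, and check its liver in a Cre reporter cross before starting the knockout.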